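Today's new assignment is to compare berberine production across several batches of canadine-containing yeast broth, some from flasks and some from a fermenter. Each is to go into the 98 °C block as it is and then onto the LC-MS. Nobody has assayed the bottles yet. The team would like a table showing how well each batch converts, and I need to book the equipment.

The booking matters most, and I need the block for two days. Most canadine may be gone in four hours, yet berberine can increase roughly fourfold by hour 36, probably from partly oxidized forms. A same-day table could confuse a slow batch with a poor one.

Each batch therefore gets replicate capped tubes, filled alike, for hours 0, 4, 12, 24, 36 and 48. I will enter a final value only when berberine has stopped rising, within replicate error, across a long interval. Until then, whatever I cannot account for goes in a column headed "possibly recoverable."

Those unheated tubes are essential too. A batch that arrived rich in berberine would otherwise look like an excellent converter. My comparison will use moles of berberine gained divided by moles of canadine initially present.

I should not be surprised by anything from about a third to 80%. Nobody has established why broths differ, or whether the low end simply reflects unfinished conversion, so I will attach each curve and avoid blaming the fermenter.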